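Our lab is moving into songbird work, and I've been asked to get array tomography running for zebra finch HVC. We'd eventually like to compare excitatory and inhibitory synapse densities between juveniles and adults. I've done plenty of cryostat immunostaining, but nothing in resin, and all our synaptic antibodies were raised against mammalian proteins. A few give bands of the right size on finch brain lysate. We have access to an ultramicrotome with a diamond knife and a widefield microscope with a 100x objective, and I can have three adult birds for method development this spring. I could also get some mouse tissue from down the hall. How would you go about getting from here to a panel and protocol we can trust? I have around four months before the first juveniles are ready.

I'd get the method working in mouse first, then screen finch beside it, so you can tell technique failures from species differences. Spend month one on embedding and cutting 70 nm ribbons onto subbed coverslips. Start with 4% paraformaldehyde, ethanol dehydration and LR White cured at about 50 °C in sealed gelatin capsules, without osmium.

In month two, perfuse one male and dissect HVC from vibratome slices, where it's easier to find, keeping spare blocks for screening. Try synapsin, PSD-95, VGluT2, GAD and gephyrin at 1:50 to 1:200 overnight. Don't rely on VGluT1 in birds. Favor conserved epitopes and antibodies proven in array tomography, since a correct band doesn't predict performance in resin.

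Trust puncta that persist across sections, sit opposite their synaptic partner well above chance, and disappear without primary. If only mouse stains, try another clone. If neither does, try another antibody or lighter fixation, with freeze substitution into Lowicryl at an EM facility as the fallback. Titrate the keepers on finch itself and choose dilutions where detected synapse density levels off, since an overdiluted stain can look specific while missing many synapses.

Use the second bird in month three to refine fixation and any elution steps, and the third in month four to test the locked protocol. Count paired pre- and postsynaptic puncta per neuropil volume, and measure HVC volume too, since it changes with age. For the real comparison, process both ages together, with birds as your replicates.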